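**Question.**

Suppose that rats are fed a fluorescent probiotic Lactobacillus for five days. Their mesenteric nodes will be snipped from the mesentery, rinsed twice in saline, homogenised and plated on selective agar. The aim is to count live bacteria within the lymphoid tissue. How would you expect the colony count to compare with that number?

**Model answer.** Location is being inferred from recovery in a bulk sample, and such samples inherit the contents of any compartment collected with them. Cytosol preparations illustrate this: small vesicles survive a moderate spin in the supernatant, so their enclosed cargo is scored as free protein.

Here the capsule and lymphatic stubs accompany the node, and are unlikely to rinse clean. I would suspect an overestimate, possibly suggesting entry where none occurs.

In mouse airway nodes, almost entirely peripheral bacteria can yield hundreds to a thousand colonies, but the excess in rat gut nodes needs measuring. Alongside culture, section untrimmed nodes from separate rats and stain their B-cell and T-cell zones. Count bacteria across whole sections, tallying surrounding tissue, capsule or sinus, and each zone separately.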